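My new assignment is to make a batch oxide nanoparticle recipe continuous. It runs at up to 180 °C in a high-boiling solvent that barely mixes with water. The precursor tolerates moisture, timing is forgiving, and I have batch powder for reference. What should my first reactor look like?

These particles form as solids within hot liquid, so a single stream is liable to choke the tube. I will merge water into the feed before heating and deliberately let it boil. Steam seems to keep the reacting droplets moving, and pressurizing might forfeit that help. The cooled outlet therefore stays open, secured in a vented vessel behind the hood shield. This approach is established only for one ceria recipe, so I must check that output holds steady and compare my crystals with the reference, anticipating larger ones.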